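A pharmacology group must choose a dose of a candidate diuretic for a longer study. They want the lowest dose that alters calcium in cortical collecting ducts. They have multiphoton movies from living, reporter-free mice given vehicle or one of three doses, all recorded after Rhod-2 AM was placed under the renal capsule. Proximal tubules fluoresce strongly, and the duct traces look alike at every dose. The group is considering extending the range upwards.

Getting dye into the ducts by micropuncture must come before any choice of dose.

**Question 1. Why can the existing movies not guide that choice?**

Subcapsular delivery leaves collecting ducts nearly empty of Rhod-2, and empty cells look the same at any dose. Blocking dye export with sulfinpyrazone does not help. Limited access is the likely but unproven cause. Support comes from one laboratory's qualitative images, so verify loading yourself.

**Question 2. How should the next mice be prepared?**

Exteriorise and steady the kidney. Dilute a DMSO stock of Rhod-2 AM to about 100–200 µM in saline, and fill a sharp pipette whose tip is a few micrometres across. Give a filterable green tracer intravenously and find the distal segments, which fill late. Infuse slowly into one, or into the interstitium beside it. A capsular blister means you are too shallow. Repeat at several sites, withdraw, and wait about 30 minutes. These settings need piloting.

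Recognise ducts by their branching and cobblestone lining. Require persistent flow and cytoplasm clearly brighter than in uninjected regions, adjusting the dye dose or site if necessary. Reject damaged cells and those with speckled mitochondrial staining.

**Question 3. What would show that a dose is active?**

It must change the signal more than vehicle does. Untreated cells can spike about threefold, so a single peak could make an inactive dose look effective. Confirm that fluorescence is stable over the intended duration, then record equal baseline and treatment windows at about 1 Hz. Calculate (F − background)/(F₀ − background), with F₀ measured between peaks. Compare changes in mean signal and peak frequency, using mice as replicates. Follow luminal diameter, since a diuretic could raise calcium through flow alone, and end with local ATP to test silent cells. Do not rank doses by the percentage of cells responding, because loading is probably uneven.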